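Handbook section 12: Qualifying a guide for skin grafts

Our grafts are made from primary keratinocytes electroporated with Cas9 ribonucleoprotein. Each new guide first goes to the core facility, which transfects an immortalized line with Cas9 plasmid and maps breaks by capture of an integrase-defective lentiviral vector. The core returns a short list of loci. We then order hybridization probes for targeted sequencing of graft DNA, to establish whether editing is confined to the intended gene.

1. **Search the genome before ordering probes.** Use COSMID or a similar tool, starting with at most three mismatches across the 19 PAM-proximal bases. Like GUIDE-seq, vector capture records only breaks that take up a marker in the screening cells, so uncommon cuts can go unrecorded.

2. **Cover every predicted locus and every locus from the core.** This step has the greatest effect on the answer. Prolonged plasmid expression usually increases unwanted cutting, but keratinocytes may favor different sites. The core's whole list can test negative in a graft that is edited elsewhere. Budget for dozens of loci, including those that showed nothing in the line.

3. **Sequence the full set deeply in primary keratinocytes.** Use the production nuclease, dose and delivery, because results from other conditions may not transfer. Count unique molecules when judging coverage, since a 0.1% signal is only one molecule in a thousand.

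4. **Process unedited cells from the same donor alongside.** Error rates vary between loci, so each needs a separate baseline.

5. **Repeat faint positives with independent donors.** Include patient biopsies when available. Recurrence above baseline helps separate editing from noise.

6. **Retest edited loci with high-fidelity Cas9.** Adopt it only if unwanted indels fall while target editing, viability and any template integration are preserved, since the graft must still work.

7. **Record the scope of the result.** List the nomination methods, loci tested per nuclease and limit of detection, because a negative applies only within those bounds. No probe set is exhaustive, and an analysis of small indels does not exclude large deletions or rearrangements.

This policy rests on limited evidence from a related assay, and does not imply that prediction is generally the better approach. Log which source nominated each confirmed locus so that we can judge this for our own guides.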